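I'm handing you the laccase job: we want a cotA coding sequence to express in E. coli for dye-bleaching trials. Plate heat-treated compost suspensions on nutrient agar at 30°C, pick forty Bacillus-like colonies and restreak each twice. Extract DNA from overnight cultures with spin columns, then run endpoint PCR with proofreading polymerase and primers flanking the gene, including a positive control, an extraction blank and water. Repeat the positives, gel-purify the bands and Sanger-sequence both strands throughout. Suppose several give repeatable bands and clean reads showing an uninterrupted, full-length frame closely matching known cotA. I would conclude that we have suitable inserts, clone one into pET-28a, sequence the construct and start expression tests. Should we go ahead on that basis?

The first question is whether a convincing sequence could come from the wrong source. Carryover from the positive control could give repeatable bands, but widespread contamination should appear in the extraction blank or water. Sporadic carryover could escape both, yet would produce a sequence identical to the control, and even that would still be cotA. Mixed templates are unlikely after two restreaks and clean reads on both strands.

Colony appearance does not establish species, and heat treatment recovers many kinds of spore former. That would matter in a survey of compost diversity, but the aim here is one usable coding sequence. An unrelated amplicon or a pseudogene is hard to reconcile with a close, full-length match and an uninterrupted frame. Because the primers flank the gene, they do not overwrite its ends. Direct sequencing can conceal rare polymerase errors that are then fixed in a single clone, but sequencing the construct will catch those, along with mistakes at the vector junctions.

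An intact gene could still yield a disappointing enzyme. CotA needs copper, and protein made in the E. coli cytoplasm can be incompletely loaded or partly insoluble, while some dyes require a mediator. These are matters for the expression and bleaching trials, and no further screening by PCR would settle them. CotA is a bacterial spore-coat protein that needs neither glycosylation nor secretion, so there is no evident mismatch with pET-28a in a suitable T7 host. An inactivating natural substitution is possible but unlikely in a close homologue, and the other positives provide alternatives.

The risk of an unsuitable insert appears low, and the conclusion claims no activity that has yet to be tested. Go ahead as planned with cloning, construct sequencing and expression tests, with high confidence that these are appropriate cotA sequences.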